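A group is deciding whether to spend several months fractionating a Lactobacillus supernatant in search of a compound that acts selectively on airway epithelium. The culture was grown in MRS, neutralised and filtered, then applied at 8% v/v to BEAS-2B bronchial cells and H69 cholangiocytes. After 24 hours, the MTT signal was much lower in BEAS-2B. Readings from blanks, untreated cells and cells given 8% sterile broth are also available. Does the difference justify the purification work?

The usual approach divides each supernatant reading by its broth control and compares the quotients. This fails when the broth has already removed most of one line's signal, as the origin of the numbers shows.

A well given supernatant at concentration c receives bacterial products along with roughly that concentration of broth. Define fractional viability as (treated − blank)/(untreated − blank). Call it B(c) for broth and S(c) for supernatant. If the two influences act independently, then

S(c) = B(c) × P(c),

where P is the fraction spared by the bacterial products. Hence P = S/B. An error e in S becomes an error e/B in P, so it grows tenfold when B is 0.1. Independence also becomes doubtful in badly injured cells. The division therefore needs B close to 1.

But B belongs to the cell line. Expect it to reach one half near 3% MRS for BEAS-2B and near 30% for H69. Broth alone could thus create the apparent selectivity at 8%. These guides are thinly supported and depend on culture conditions, so B must be measured.

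1. Prepare pH-matched sterile broth and supernatant in twofold steps from 4% to 0.0625%. Apply both to both lines, extending towards 40% for H69.
2. Measure B and S using the intended medium, cell density and exposure time, and plot both curves.
3. For each line, locate the highest dose with B of at least 0.9. Be prepared for less than 1% in BEAS-2B.
4. Compare P between lines only up to the lower of those two limits.
5. Alternatively, fit the full curves and compare each line's broth IC50 divided by its supernatant IC50, with confidence intervals. A ratio near 1 shows no added toxicity.

Fractionation is supported if BEAS-2B shows a reproducibly greater effect beyond broth. If S follows B in each line, these data offer no selective compound to pursue.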